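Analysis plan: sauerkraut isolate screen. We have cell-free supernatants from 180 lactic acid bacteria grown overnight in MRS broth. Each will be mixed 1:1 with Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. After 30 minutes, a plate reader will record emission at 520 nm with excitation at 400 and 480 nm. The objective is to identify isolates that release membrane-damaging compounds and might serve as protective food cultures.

Every supernatant will be adjusted to pH 6.2 with NaOH before it meets the cells. Despite the MES, acidic, lactate-rich broth can dim pHluorin2 and erase both excitation peaks. The ratio could then either create false hits or conceal real producers.

We will also excite at 440 nm. A well will enter the analysis only if F440 < (F400 + F480)/2, confirming a trough between the peaks. This criterion applies equally to apparent negatives. Failing wells will be recorded as invalid, checked for pH and repeated. Dim or borderline wells will receive full excitation scans alongside the controls.

Controls will comprise sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer supernatants. For valid wells, R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin). Isolates scoring 50% or less will be confirmed with fresh supernatant at precisely pH 6.2.

Because the frequency of peak loss is unknown, we will compare spectra using raw and neutralized control supernatants. Negative findings will apply only to this sensor, dose and culture condition.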